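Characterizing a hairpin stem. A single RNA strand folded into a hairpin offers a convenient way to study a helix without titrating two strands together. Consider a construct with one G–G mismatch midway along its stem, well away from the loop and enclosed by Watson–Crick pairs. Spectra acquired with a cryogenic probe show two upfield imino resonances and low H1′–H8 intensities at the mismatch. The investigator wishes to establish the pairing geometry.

Low intensities suggest two anti bases, but exchange broadening can conceal syn even with a sensitive probe. The appropriate starting model is a Hoogsteen pair interconverting between syn–anti and anti–syn. Its anti imino bonds to a carbonyl and its syn imino faces solvent, accounting for both resonances.

To test this, trap one orientation by incorporating N1-methylguanosine on one side, then record an aromatic carbon–proton spectrum. A C8 displaced about 4 ppm downfield from helical anti values indicates syn. Apply the conclusion to the unmodified stem only if the surviving iminos scarcely shift. Loop guanines require separate treatment.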